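Can a purification appear to miss its own main ingredient? In crude preparations of algal lipid droplets, the abundant coat protein may show no enrichment over control fractions. Contaminants possibly dilute it while shed protein reaches the controls. A rule requiring enrichment then strikes it from the list.

The general difficulty is that a criterion describing most true cases has been made compulsory for all of them.

**Exercise**

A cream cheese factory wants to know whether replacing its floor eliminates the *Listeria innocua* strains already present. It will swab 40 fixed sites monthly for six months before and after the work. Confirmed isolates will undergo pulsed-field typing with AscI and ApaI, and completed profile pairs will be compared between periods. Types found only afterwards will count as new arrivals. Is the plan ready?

**Solution**

Comparing only completed pairs makes success in two assays compulsory. If an assay fails because of what a candidate is, it will fail for that candidate every time. The ApaI pattern corresponds to enrichment, and a plentiful floor strain to the coat protein. That strain could survive the work yet appear in neither list, so the factory would wrongly declare success.

The plan needs amending, because entire *L. innocua* clones, dominant residents among them, can be typeable with AscI but not ApaI. Abundance can rescue a protein candidate, but cannot identify a strain, so use AscI to compare all isolates across periods. Repeat ApaI failures once with a fresh plug and an ApaI-positive control, since the XbaI-digested size standard doesn't test that enzyme. When the control and AscI work, record a repeated failure as "ApaI non-typeable" within the pulsotype, and confirm that the software retains those isolates.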